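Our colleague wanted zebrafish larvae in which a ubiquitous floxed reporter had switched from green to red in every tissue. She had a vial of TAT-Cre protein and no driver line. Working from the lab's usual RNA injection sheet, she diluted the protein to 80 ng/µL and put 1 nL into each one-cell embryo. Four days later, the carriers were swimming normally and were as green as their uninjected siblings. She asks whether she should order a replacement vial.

The vial may be fine. She delivered 80 pg, and at that dose even active protein is expected to do nothing visible. RNA amounts are a poor guide, probably because each message is translated many times, while injected protein is never replenished.

She should repeat with about 1 ng per embryo. That means checking the lot's mass concentration, diluting to 1 µg/µL in ultrapure water on ice that morning, and injecting 1 nL into the cell itself. A cautious increase would waste another clutch, since even 0.5 ng leaves mostly mosaics. If her drop size is uncertain, she should lean towards 2 ng. Heavy losses are expected around 10 ng, although where toxicity begins is unknown.

About two thirds of carriers should be both healthy and fully switched, so two carriers per larva needed is enough. At four days, she should look for even red with no remaining green, beside uninjected and mock-injected siblings. The dose rests on one lot and one reporter, so trying 0.5, 1, 2 and 5 ng would confirm it for hers.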